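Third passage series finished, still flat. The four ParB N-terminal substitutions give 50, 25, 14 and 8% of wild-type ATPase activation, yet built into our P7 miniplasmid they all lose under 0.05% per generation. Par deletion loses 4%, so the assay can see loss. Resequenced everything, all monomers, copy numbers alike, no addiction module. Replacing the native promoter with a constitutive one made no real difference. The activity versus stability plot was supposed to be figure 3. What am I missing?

Your layout may be hiding the defects. With the par genes beside their centromere, all four variants could sit on a plateau where even 8% activation is enough. Your deletion only shows that the assay detects complete failure. The promoter swap argues against compensation through autoregulation, but leaves that layout intact.

I'd stop repeating the passages and do the following:

- First, supply each parAB operon from a compatible low-copy vector to a miniplasmid carrying parS but no parAB. This greatly amplifies mutant loss in mini-F, for unsettled reasons, so pilot it in P7 with wild type, empty vector and the 8% variant. Adjust expression until wild type fully stabilises, select only for the supply vector, and sample early.
- Check whether 8% holds at saturating ParB, with DNA and parS present. If the defect disappears, the high local ParB concentration on the plasmid may be rescuing weak binding in cells.
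- Look beneath your detection limit. Image plasmid positioning, which can deteriorate before loss rises, or use a counterselectable marker to count rare plasmid-free cells.
- If the plot stays flat, combine substitutions or disrupt the activating region to get roughly 3%, 1% and undetectable activation. If even an inactive one is stable in both layouts, the measured activation may be dispensable under these conditions.

You still have a figure 3. After checking protein levels and parS binding across alleles, plot loss against activation for both layouts, showing the current points as upper bounds and the deletion as a reference line. Your current data say that cutting activation about twelvefold still leaves at least eightyfold stabilisation. The two-plasmid assay may rank the alleles, but won't give natural loss rates or a minimum activity in cells.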